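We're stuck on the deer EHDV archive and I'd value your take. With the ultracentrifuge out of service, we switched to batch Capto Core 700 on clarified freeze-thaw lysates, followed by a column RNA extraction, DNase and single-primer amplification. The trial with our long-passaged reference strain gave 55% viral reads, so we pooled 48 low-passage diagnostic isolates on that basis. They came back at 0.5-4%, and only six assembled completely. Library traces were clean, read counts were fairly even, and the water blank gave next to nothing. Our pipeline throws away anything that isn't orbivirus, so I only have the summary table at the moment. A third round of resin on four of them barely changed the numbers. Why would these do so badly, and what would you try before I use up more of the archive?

My best bet is that the low-passage isolates contain far less virus than your adapted reference, so host RNA dominates. Core 700 lets large material through, including ribosomes and chromatin, which would explain why another round did nothing, and single-primer amplification copies host RNA too. EHDV is also strongly cell-associated, so clarification may have discarded much of it. The other real possibility is mycoplasma or a second virus in the cultures.

Before thawing anything, get the raw reads and classify the discarded fraction from several good and bad isolates, plus the reference. Run EHDV RT-qPCR on leftover extracts too. Late Cts with mostly host rRNA support low viral input, intergenic host reads indicate incomplete DNase digestion, and microbial reads will identify a passenger.

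If host rRNA dominates, deplete it before reverse transcription, using probes matched to your cell line, RNase H, then DNase I and beads. The gain for EHDV is uncertain, so test it on leftover RNA.

Alternatively, for rRNA from either host or mycoplasma, enrich for dsRNA. Extract unclarified lysate with TRIzol LS, precipitate single-stranded RNA in 2 M LiCl overnight at 4°C, and recover the dsRNA from the supernatant with ethanol and glycogen. Treat with DNase, clean up, then denature at 95°C for five minutes and snap-cool before reverse transcription. Pilot either method on the reference and four replaceable isolates, using leftover RNA where possible. Size the next pool from those isolates, since an adapted strain can flatter a prep.

Very weak isolates may need one more passage, harvesting cells at advanced CPE, or segment-specific RT-PCR. Those near 4% with evenly spread coverage may only need deeper sequencing of the existing libraries.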